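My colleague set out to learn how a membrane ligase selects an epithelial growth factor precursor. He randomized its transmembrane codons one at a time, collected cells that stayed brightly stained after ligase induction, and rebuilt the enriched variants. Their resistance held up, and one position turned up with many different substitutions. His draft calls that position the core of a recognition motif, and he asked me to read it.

The resistance is convincing, but the motif does not follow from it. Every variant adds a side chain as well as removing one, and the addition may be what obstructs downregulation. Even many hits at one position can arise this way. Rebuilding them cannot distinguish the explanations.

I asked him to convert the complete hydrophobic segment to an equally long run of valines, leaving the anchors, juxtamembrane sequences and tail lysines alone. Provided its surface level is comparable, he should assay it beside wild type and a resistant tail truncation. The score is 1 − (log P − log B)/(log M − log B), where P, M and B are geometric mean signals from cells with ligase, without ligase and lacking the precursor.

A score near wild type would show that the replaced side chains are unnecessary, leaving only native valines to check with polyleucine. A score near the truncation would support a requirement and justify adding his favored residue back. Meanwhile, the draft should say only that these substitutions are incompatible with downregulation.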